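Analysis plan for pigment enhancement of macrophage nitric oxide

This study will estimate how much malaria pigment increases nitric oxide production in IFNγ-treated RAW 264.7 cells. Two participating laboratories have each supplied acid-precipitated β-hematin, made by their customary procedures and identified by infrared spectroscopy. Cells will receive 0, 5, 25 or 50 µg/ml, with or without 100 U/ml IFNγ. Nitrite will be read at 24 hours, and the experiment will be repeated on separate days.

Batch eligibility will be settled before nitrite is analyzed. Pooling by mass could inflate the estimate, because poorly controlled precipitation produces nanocrystalline aggregates that infrared cannot distinguish. Their expected enhancement is around threefold, versus twofold for parasite-sized crystals, although values from one mouse line are only a guide.

Eligible batches must show uniform 0.8–1.0 µm crystals on scanning electron micrographs. Their Cu Kα (031) and (131) peaks must be about 0.3° wide at half maximum, allowing for the instrument. Ineligible batches will be remade with stirred, dropwise acidification followed by 18 unstirred hours at 70°C.

The primary outcome, calculated per dose and day, is R = nitrite with crystals and IFNγ ÷ nitrite with IFNγ alone. Crystal-only wells should remain at baseline. Any rejected batch will be run alongside, with its bias reported as its R divided by the eligible batch's R. No surface area correction will be applied.

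An eligible batch will also be compared with natural pigment at equal heme doses. This test will be two-sided, because limited evidence indicates that natural pigment can stimulate more than acid-precipitated hemozoin of unmeasured size.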